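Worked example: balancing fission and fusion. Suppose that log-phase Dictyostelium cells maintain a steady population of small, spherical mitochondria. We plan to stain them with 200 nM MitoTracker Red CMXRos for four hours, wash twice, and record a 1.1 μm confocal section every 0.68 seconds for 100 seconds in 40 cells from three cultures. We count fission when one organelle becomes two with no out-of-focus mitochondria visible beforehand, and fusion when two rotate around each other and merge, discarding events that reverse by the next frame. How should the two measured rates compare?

Let's start with the bookkeeping. Each fission adds one mitochondrion and each fusion removes one, so a steady population needs them to balance, apart from growth and turnover. Our cells are growing, but with a doubling time of roughly eight to twelve hours, they need only about 0.2% more mitochondria per 100 seconds. That excess, plus modest mitophagy, matters only if events are so rare that we would hardly record any.

Next we ask whether the scoring suits these organelles. It is easiest in flat cells with tubular mitochondria that stay in focus, whereas we have moving spheres in a thicker cell. Two overlapping spheres could mimic fusion, and one entering the section could mimic fission. However, we screen for out-of-focus neighbours, require a visible interaction before merging, and discard immediate reversals. The remaining errors would have to strongly favour one direction to change the comparison, and spheres drift together about as often as they drift apart. The single section mainly limits our absolute counts.

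We should therefore expect approximately equal fission and fusion rates, with the slight fission excess needed for growth probably too small to resolve. We report both as events per optical section per minute, since we have not sampled whole cells.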